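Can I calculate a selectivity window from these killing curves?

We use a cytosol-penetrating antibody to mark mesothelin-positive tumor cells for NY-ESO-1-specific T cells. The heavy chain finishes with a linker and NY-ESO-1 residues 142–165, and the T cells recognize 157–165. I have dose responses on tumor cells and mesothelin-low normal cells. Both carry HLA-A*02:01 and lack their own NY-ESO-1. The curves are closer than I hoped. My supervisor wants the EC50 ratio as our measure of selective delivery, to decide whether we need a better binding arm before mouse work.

Hold off on replacing the binding arm. Your fusion stops exactly where the epitope stops, so it can load HLA from the medium, with no need for mesothelin or escape. That could account for much of the killing in both cultures and pull the curves together. You need a construct that only works after a cut in the cytosol.

First, add native downstream sequence, which is the change that matters most. Aim for 13–16 residues. NY-ESO-1 ends at 180, so make 142–178 and 142–180, plus 142–172 as a seven-residue comparison. Anything shorter would stop outside loading but probably resist proteasomal removal. Keep your 15 upstream residues, because a bare epitope on a glycine-serine linker may not be presented.

Second, expose cells to each fusion at 0.2–1 µM, or around 4 µM if you stain for peptide–MHC. Give one set 3 hours at 4 °C and another 18 hours at 37 °C, then wash and assay. Reject anything active after the cold incubation and take the most active survivor. Don't skip this, as the suggested lengths come from a single different epitope on one platform.

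Third, confirm the pathway. Expect background with an escape-deficient antibody bearing the same peptide, and with your active fusion on mesothelin-negative, HLA-matched cells. Deleting TAP should cut presentation substantially. Blocking the proteasome, ERAP1, or ER-to-Golgi traffic should remove nearly all activation while leaving the response to pulsed minimal peptide intact. A partial drop points to more than one route. Use interferon-gamma for the inhibitor wells, since the drugs themselves can kill cells.

Finally, repeat both titrations and divide the normal-cell EC50 by the tumor-cell EC50. Run pulsed-peptide curves alongside, since the two cell types may differ in how easily they are killed.

Outside loading is chiefly a problem in culture. Your original fusion might still control tumors in mice, but its present curves cannot establish how selective delivery is.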